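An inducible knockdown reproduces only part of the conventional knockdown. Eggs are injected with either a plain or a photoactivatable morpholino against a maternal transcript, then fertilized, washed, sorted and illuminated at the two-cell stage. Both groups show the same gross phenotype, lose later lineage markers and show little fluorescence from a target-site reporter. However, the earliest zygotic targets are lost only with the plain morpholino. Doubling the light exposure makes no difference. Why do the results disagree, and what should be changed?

The photoactivatable morpholino is most likely being switched on too late. The plain one blocks translation from fertilization, whereas the caged one lets the maternal transcript be translated throughout washing, sorting and first cleavage. That protein persists long enough to activate the earliest targets, then runs out, so later markers and gross morphology still fail. More light cannot remove it. The reporter can miss this window because it shows accumulated fluorescence from a separate transcript, rather than early endogenous protein.

Illuminate the injected eggs before fertilization, using the original exposure, then fertilize and do the washing and sorting afterwards. If the eggs tolerate that poorly, illuminate immediately after adding sperm, though even a short delay may matter. For β-catenin in the urchin Paracentrotus lividus, about 20 minutes of translation is enough to activate skeletogenic genes. Your transcript's window may differ.

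To confirm it, split one batch and illuminate before fertilization, about ten minutes after, and at the two-cell stage. Include plain morpholino, caged morpholino kept dark and light-only controls, and measure the early targets when they first appear. More escape with later illumination points to timing. An early immunostain or western would show the protein directly, if you have an antibody.

If even the earliest illumination fails, the next suspect is too little active oligo after uncaging, since the early targets may need very little protein. The doubled exposure argues against insufficient light, but not against poor chemical yield. Uncage an aliquot in a tube and inject it alongside equimolar plain morpholino. If it is weaker, titrate it upward or replace the batch.

Should early activation prove impractical, use the plain morpholino for the earliest functions and keep the inducible one for asking when the later requirements end.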